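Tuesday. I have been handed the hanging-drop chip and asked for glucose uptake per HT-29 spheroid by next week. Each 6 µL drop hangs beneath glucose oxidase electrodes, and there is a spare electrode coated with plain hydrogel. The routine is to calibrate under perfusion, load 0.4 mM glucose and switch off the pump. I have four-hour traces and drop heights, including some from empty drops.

A quick slope conversion could understate uptake, because these electrodes report peroxide, which may linger while glucose disappears. I'll inspect the hydrogel channel and empty drops first. If that channel stays small and the blanks read correctly, ordinary calibration will do.

Otherwise I need two species. I'll correct background-subtracted current for evaporation, y = I·V/V0, and fit y = a·exp(−kP·t) + c·exp(−kt). A peroxide-only stopped-flow run will identify kP, leaving k for glucose. Subtracting the enzyme's share, about slope/(Faraday's constant × V0), gives the spheroid's rate constant. That stays provisional until I assay harvested drops.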